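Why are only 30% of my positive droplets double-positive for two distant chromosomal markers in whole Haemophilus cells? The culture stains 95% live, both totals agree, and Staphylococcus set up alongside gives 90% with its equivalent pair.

The likeliest cause is fragmented extracellular DNA. Haemophilus releases DNA into its medium, and fragments carry distant markers into separate droplets while keeping the totals equal. A viability stain scores only cells, so 95% live doesn't exclude this.

There are three possibilities to separate:

- If free DNA is already in the culture, a 0.2 µm filtrate will contain plenty of both markers, mostly as single positives. Wash the cells or treat them with DNase, and use an early log culture.
- Cells may be lysing during setup, since Haemophilus is much more fragile than Staphylococcus. Suspect this if the culture filtrate is nearly empty. Dilute in PBS or saline instead of water. Alkaline PCR mix can itself lyse gonococci and may do the same here, so adding cells last and hurrying only shortens the exposure. Check whether linkage falls with time in the mix, though very fast lysis could leave it low throughout.
- Less likely, threshold or amplification problems may be hiding double positives. Look for rain on the two-channel plot.

I'd run untreated cells, filtrate and washed, DNase-treated cells together. Use DNase I in its magnesium-containing buffer for 15 to 30 minutes at 37 °C, then add EDTA and wash it out. Avoid heat inactivation, which would lyse the cells.

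Keep occupancy below about 10% to limit chance doubles. If linkage stays low after DNase and gentle handling, try a brief fixation to hold the cells together until they are partitioned. Alternatively, use a microwell chip that allows successive additions. Load cells in PCR-compatible medium first, then mix, then oil, so a cell that lyses leaves both markers in one well.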